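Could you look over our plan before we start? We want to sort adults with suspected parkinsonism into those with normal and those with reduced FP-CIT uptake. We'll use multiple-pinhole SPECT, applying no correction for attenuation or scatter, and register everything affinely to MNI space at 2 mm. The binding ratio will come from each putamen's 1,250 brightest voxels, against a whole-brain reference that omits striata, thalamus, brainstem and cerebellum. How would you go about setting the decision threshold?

Your ratios will come from brains stretched by different amounts to fit one template, then sampled with an identical voxel count. Measured that way, smaller heads score higher, which blurs any threshold.

First, take each scan's DET, the absolute determinant of its affine from native to template millimeters. It should be larger for smaller heads. Next, average the brightest round(1,250 × DET^0.6) voxels per putamen, which roughly halves the trend on your setup. Finally, recalculate the lower-side ratios and set your threshold from these, using expertly read normal and reduced scans.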